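Anyone running an RNA interference screen would assume that a non-targeting RNA leaves the reporter alone. Apparently it can lower expression, possibly through a short match to a host gene. Hits that lower expression equally then pass as having no effect on it.

I also read about histone methylation in Chlamydia-infected cells. Merely replacing the medium to add solvent partly suppresses the marks, perhaps by resupplying the enzymes that erase them. The solvent wells remain a fair control for a compound, but misrepresent the infection. In each case it takes a less handled sample to show that the control has moved.

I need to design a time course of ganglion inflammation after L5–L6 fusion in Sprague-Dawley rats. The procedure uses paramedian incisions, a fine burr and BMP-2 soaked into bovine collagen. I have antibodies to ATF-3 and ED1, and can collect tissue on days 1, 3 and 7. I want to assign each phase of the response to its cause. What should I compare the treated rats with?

My reflex would be the same preparation minus the drug, but that is still a considerable treatment, and a control that shifts the readout hides its own shift. A buffer sponge resembles the refreshed wells in being fair for testing the drug. It resembles the control RNA in that matching it doesn't mean doing nothing. I would give surgery too much of the late response, and the implant too little.

The fact to remember is that buffer-soaked collagen can recruit macrophages to ganglia and nerves it probably lies clear of. Early ATF-3 followed by macrophages doesn't establish injury as their cause: surgery alone can match the ATF-3 with less accumulation.

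At each time I'll include surgery alone, buffer sponge and BMP-2 sponge, with identical exposures and naive tissue for baseline. I'll count ED1-positive cells per area in ganglion and nerve, and credit any excess of buffer sponge over surgery alone to the soaked carrier.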